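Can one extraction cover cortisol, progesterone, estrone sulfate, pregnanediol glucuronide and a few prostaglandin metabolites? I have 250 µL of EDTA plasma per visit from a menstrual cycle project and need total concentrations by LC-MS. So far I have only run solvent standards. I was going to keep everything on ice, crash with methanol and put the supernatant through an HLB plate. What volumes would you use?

Much of the steroid in plasma is bound to protein, so an immediate crash can drag it into the pellet. Digest briefly first. Phosphoric acid is a tempting substitute, but it can reduce recovery.

Mix your 250 µL with internal standards for 5 minutes at 4 °C. Add 5 µL of proteinase K (20 mg/mL) and 5 µL of CaCl2 (0.25 M), then shake vigorously for 15 minutes at 37 °C. Your analyte classes generally tolerate that warming, although parent prostaglandins would need stability checks.

Next, add 125 µL of 0.1 M ZnSO4 and 250 µL of cold methanol. Shake for 10 minutes and centrifuge for another 10 at 3,200 × g, both at 4 °C. Dilute 375 µL of supernatant with 225 µL of water, giving about 25% methanol, and load onto 10 mg of conditioned HLB. Wash with water, then 5% acetonitrile, and elute with acetonitrile, using 500 µL each.

The benefit has little independent confirmation, so compare endogenous peak areas in your own pool with and without enzyme.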